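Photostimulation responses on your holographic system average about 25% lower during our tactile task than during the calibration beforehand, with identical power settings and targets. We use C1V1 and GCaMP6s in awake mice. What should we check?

First check whether the drop is present from the first task trial or builds with repeated stimulation. My leading suspects are touch-evoked inhibition, if light and touch coincide, and C1V1 desensitisation, especially if the task stimulates each cell more often than calibration does. The quickest test is to run calibration, a short task block and calibration again, then repeat the calibration after a few minutes of rest.

If responses decline with stimulation count and recover with rest, space out the stimuli. Try 15 to 20 seconds between trains to the same cell, shorter trains or alternating target groups. The imaging beam can also activate and desensitise C1V1, so keep its power low and match power and zoom between blocks.

If the drop appears immediately and disappears when the task stops, look at brain state and baseline. Whisking, running and touch all change inhibition, while lingering GCaMP6s signal can inflate F0 and shrink ΔF/F. Compare raw fluorescence increments, subtract matched task trials without photostimulation, and add light-only probes between trials. Normal probes with reduced responses during touch suggest inhibition or indicator saturation. Saturation should mainly affect the brightest responses and ease with weaker stimulation. To check for inhibition, split targets by touch tuning measured on separate trials. In layer 2/3 barrel cortex, cells well driven by the touch tend to keep their full light-evoked increment, while the untuned majority and ipsilateral-preferring cells lose part of theirs, so avoid a blanket 25% correction.

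If responses stay low after rest, check for drift. Compare the field with your calibration reference and a small z-stack, since a shift of 5 to 10 µm can matter, particularly laterally. Realign the targets between blocks and top up the immersion water. Losses confined to licking or movement suggest brief displacement, which a structural channel will reveal. If alignment is good but cells stay bright and unresponsive, reduce the light dose and choose fresh targets.

Also confirm that both protocols use the same holograms and pulse timing. Identical total power gives less per cell in the task if you calibrate in smaller groups, so measure both under the objective.

If only the task dependence survives these checks, treat it as physiology and use interleaved probes as your reference. Hold off on raising power, which can worsen desensitisation and off-target activation.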